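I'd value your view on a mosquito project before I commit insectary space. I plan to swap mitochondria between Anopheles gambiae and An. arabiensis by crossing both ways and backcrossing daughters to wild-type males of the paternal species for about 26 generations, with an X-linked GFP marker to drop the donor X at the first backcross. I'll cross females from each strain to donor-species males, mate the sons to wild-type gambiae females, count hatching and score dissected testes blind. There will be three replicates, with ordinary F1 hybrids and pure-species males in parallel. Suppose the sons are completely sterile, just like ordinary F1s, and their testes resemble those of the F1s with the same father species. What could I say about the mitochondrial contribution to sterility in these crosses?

I first want to see what each comparison holds constant. A female with a gambiae nucleus and arabiensis mitochondria, crossed to an arabiensis male, gives sons with a gambiae X, an arabiensis Y and hybrid autosomes. Ordinary F1s with an arabiensis father have that same nuclear constitution but gambiae mitochondria. The reciprocal works the same way, so comparing sons by father species isolates mitochondrial origin.

Could leftover donor nuclear DNA spoil that? The marker removes the donor X early, and 26 backcrosses should clear nearly all unselected donor sequence, including any X segments that recombined away from the marker. A remnant would have to persist and happen to cancel a mitochondrial effect to produce this match, which seems very unlikely.

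Could the mitochondria have been replaced unnoticed? Missexed females among the backcross males could bring in the recipient type, but they would have to take over most of both strains to explain the whole result. That is unlikely with careful sexing, and sequencing the finished strains would confirm the swap and show how much your stocks' mitochondria differ.

My remaining concern is that hatching cannot fall below zero, so it cannot reveal an additional harmful effect in males that are already sterile. It could have revealed rescue, however, and the testes provide a graded readout. If the reciprocal F1s differ in morphology, a major mitochondrial cause would make that difference follow the mitochondria, whereas here it follows the nuclear cross.

I would conclude that mitochondrial origin makes no detectable contribution to sterility or gross testis defects in these crosses. Swapping it neither restores fertility nor changes the phenotype, which points to nuclear incompatibilities as sufficient to explain the sterility. I would limit that statement to the haplotypes tested and leave room for subtle effects hidden by complete sterility, but it is a sound negative result.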